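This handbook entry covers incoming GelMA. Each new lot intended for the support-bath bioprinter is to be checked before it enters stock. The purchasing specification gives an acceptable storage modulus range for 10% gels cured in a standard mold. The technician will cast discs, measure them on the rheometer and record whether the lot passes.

The specification is written for cast gels, so castings are the right samples. They mislead when used to describe prints from a gelatin microparticle bath, which are over ten times softer, but this check infers no print's stiffness.

1. Cast and cure discs as specified, because preparation affects modulus.
2. Measure them at the specified settings, so that the values are comparable.
3. Record the uncorrected result as a cast modulus, so that its meaning is clear.
4. Accept the lot if it falls within the range, since that is the purchasing requirement.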